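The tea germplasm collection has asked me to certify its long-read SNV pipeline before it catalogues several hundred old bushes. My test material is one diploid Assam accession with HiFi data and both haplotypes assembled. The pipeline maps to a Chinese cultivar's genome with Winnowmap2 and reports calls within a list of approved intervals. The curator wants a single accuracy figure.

I'll simulate 10-fold and 30-fold reads from the accession's assembly, then call variants with and without restricting them to reads originating mostly in one-to-one regions. If restriction rescues precision and removes its drop with depth, misplaced reads are responsible. DNA missing from the reference can map convincingly within approved intervals, harming a diploid more than extra chromosome sets would.

I'll also try minimap2, expecting better F1 than Winnowmap2 in a plant this divergent, although human data show a tie. That is unverified for tea, so I'll measure it before certifying anything.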